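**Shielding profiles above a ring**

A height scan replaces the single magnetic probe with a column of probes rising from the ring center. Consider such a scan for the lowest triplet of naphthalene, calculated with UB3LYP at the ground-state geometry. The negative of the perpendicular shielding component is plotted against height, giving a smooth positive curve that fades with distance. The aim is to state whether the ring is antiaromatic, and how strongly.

Every point in a scan comes from the same electronic calculation, so adding probes cannot remove its bias. At 1 Å, expect UB3LYP to overstate the T1 antiaromaticity of a small acene by about 10–30 ppm relative to full π-space CASSCF. Neither a smooth curve nor an ⟨S²⟩ near 2 excludes this error. A strongly antiaromatic ring, as in naphthalene, keeps its label, but its strength is exaggerated. A nonaromatic ring may be mislabeled altogether.

Compute the profile with state-optimized CASSCF and gauge-including atomic orbitals (GIAO), available in Dalton. Naphthalene needs ten π electrons in ten orbitals, and 6-311G(d) is a suitable basis. Identify the triplet by symmetry and leading configurations, retain only the orbital shielding, and read NICS(1)zz = −σzz at 1 Å. Clearly positive values indicate antiaromaticity, clearly negative values aromaticity, and values within a few ppm of zero nonaromaticity.

When a molecule is too large for this treatment, overlay UB3LYP and UHF scans made with identical geometry and basis. UHF usually leans the opposite way. Accept labels they share at 1 Å, and report modest readings on either side of zero together, as probably nonaromatic.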